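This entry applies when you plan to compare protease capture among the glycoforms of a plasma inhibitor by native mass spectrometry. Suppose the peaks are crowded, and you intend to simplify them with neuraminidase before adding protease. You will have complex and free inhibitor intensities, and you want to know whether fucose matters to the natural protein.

Digestion can hide a fucose effect while leaving fucose attached. This is established for M1V alpha-1-antitrypsin with elastase and needs checking in other systems.

Run untreated and digested aliquots in the same buffer with the same substoichiometric protease dose. For each genetic variant, divide the complex-to-free intensity ratio of the monofucosylated form by that of the matching non-fucosylated form. Repeat independently to estimate scatter. If untreated peaks are unresolvable, restrict your conclusions to digested material. If the aliquots differ beyond scatter, judge native binding from the untreated one.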